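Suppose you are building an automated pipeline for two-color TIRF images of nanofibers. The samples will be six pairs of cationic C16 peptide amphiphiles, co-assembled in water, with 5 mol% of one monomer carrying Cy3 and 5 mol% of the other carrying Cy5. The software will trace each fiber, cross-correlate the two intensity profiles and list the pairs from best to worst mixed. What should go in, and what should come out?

Start from how a correlation arises. Labeled monomers assemble, their dyes emit, and the microscope records two profiles. The number therefore belongs to the labeled sample and its measurement. As bookkeeping, write:

fiber correlation = mixing contribution + label bias + preparation variation + fiber scatter.

Averaging over fibers shrinks only the last term. The bias would drop out of a ranking if every pair shared it, but that cannot be assumed. In these fibers, swapping which monomer carries Cy3 and which carries Cy5 changes both the mean and the distribution of the correlation, even at 5 mol% labeling at the C-terminus, far from the β-sheet segment.

Subtracting the means of the two assignments removes the mixing term and exposes any difference in bias, along with noise. Averaging them cancels bias only if the biases are equal and opposite. The design follows from this.

1. Require both assignments for every pair, each with several independent preparations handled side by side.
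2. Output each preparation's distribution and mean. Flag a pair when the means differ clearly more between assignments than among repeats. Even without a flag, wide scatter among fibers may prevent ranking.
3. Report whether monomers share fibers, sort into separate fibers or form large blocks.
4. Import circular dichroism data from unlabeled monomers, mixed before assembly and measured fully assembled near 220 nm, across compositions at 40 µM total. For mole fraction x of A, the additive signal is x·S(A) + (1 − x)·S(B), using the pure fibers' signals. Clear deviation suggests mixing. Additivity fits segregation, including segments within shared fibers, but says little if the pure signals are similar.
5. Import hydrogen/deuterium exchange data to separate ties. Dilute unlabeled equimolar co-assemblies and pure fibers 100-fold from 4 mM into D2O, confirming that fibers persist. Follow each monomer's fully deuterated fraction by mass spectrometry from minutes to days, which requires distinct masses. Kinetics that converge relative to the pure fibers suggest mixing.

Have the pipeline print coarse structure from the images and an inferred, qualitative order from steps 4 and 5.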